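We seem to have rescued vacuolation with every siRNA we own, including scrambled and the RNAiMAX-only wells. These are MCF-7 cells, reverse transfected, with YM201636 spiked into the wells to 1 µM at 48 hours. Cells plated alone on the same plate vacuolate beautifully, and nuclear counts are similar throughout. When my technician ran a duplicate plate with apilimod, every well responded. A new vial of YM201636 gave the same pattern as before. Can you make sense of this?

My best bet is that leftover RNAiMAX is taking the YM201636 out of solution. This drug can precipitate readily with transfection reagents, so spiking it in would underdose every RNAiMAX well, whichever vial you use. The apilimod response shows that the cells can still vacuolate. Less likely, lipid already taken up could make the endolysosomes less sensitive, which apilimod's greater potency might mask.

One plate should help distinguish these:

- Wash RNAiMAX-treated and control wells at least three times with warm complete medium, since one change can leave residue, and add YM201636 premixed in fresh medium. Restored vacuolation implicates the old medium.
- Dose untransfected cells in spent medium from RNAiMAX-only or untreated wells. Protection that transfers with the RNAiMAX medium supports drug loss. Look for crystals or particles absent from matching DMSO wells.
- Titrate both drugs on washed mock and untreated cells. A shift that persists despite extra washes suggests a cellular change.

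If washing works, do it routinely just before dosing in fresh medium. Otherwise, reduce the RNAiMAX or use apilimod at a submaximal dose, so real rescue remains detectable.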